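How much does surviving a wash really prove? I've been reading about nuclear import assays, in which protein is added to cells with their outer membranes opened. Some sticks to cytoplasmic remnants and stays through rinsing, making import look weak. A trace of detergent suppresses it.

Electron microscopy grids have a similar weakness. Their plastic film, blocked only in the cold, can hold microtubules when warmed, and chance contacts with the specimen then pass for binding. In each case, something regarded as scenery takes up a reagent.

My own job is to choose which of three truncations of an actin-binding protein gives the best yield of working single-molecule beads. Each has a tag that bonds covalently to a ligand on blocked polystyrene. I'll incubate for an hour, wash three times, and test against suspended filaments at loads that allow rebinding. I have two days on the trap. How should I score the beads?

I too will be bathing a large surface in dilute protein, and enough feeble contacts can add up to a hold that outlasts washing. My blocking layer is the remnant or the film, and my fusion is the stray reagent. The stickiest truncation could therefore win while coupling worst.

What my reading couldn't predict is how this looks under force. Beads with no coupling ligand can bind a single time, probably losing an adsorbed molecule to the pull. I can't assume that detergent or a warm block would prevent that, so I need a scoring rule and a test of it.

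For each truncation I'll prepare ligand-free beads, with the same blocking, complete fusion and washes. A bead will score only with two or more separate loaded events, and I'll tighten the washes or cutoff if those controls score. I'll set the observation time from the repeaters' event rate, allowing three minutes at two events per minute. Beads that bind once will stay in the total tested, but contribute neither to the yield nor to any lifetime.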